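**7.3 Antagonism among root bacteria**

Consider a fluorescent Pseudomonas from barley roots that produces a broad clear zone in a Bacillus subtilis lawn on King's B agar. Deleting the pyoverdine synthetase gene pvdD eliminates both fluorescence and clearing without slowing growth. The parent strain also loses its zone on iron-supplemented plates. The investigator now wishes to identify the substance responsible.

These observations establish dependence on a pathway. Deletion and iron both shut down pyoverdine synthesis, and either may take a second antimicrobial with it. To identify the substance, purify pyoverdine on C18, confirm purity by HPLC, and apply it to the original lawn and agar at doses bracketing natural production, with solvent and iron-saturated controls. Next, measure pyoverdine and activity in extracts from several low-iron media, using one assay agar. Pyoverdine-rich but inactive extracts argue that it is insufficient. Name it only if realistic doses reproduce the clearing and the activity accompanies it through purification.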